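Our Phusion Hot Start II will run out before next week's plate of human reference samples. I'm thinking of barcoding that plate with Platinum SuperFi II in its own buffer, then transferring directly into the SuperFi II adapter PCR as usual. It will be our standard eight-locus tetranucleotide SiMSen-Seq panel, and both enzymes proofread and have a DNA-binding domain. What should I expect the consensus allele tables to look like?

My tables will count copies of repeats, and some copies lose a unit when strands slip. Shared enzyme features don't tell me how often that happens. In this workflow, the SuperFi II barcoding system gives roughly double the Phusion system's n−1 stutter. On average that gap outlasts consensus, probably because early errors take over UMI families, so I expect about twice Phusion's 1–2%.

Any substitute needs its stutter and STR yield measured on known DNA with my adapter mix fixed. For next week, I'll reorder Phusion and keep its whole recipe.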